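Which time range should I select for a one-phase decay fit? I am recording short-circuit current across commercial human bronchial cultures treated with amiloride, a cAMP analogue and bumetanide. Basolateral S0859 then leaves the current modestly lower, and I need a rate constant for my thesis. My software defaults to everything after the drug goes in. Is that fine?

That range probably includes a brief S0859-evoked rise, attributed tentatively to calcium-activated chloride channels, which distorts the rate. It survives CFTR block, so time it in matched inserts pretreated with CFTRinh-172, and start your fit after it ends.

You could instead suppress it with apical CaCCinh-A01, after verifying that the rise disappears and CFTR current is preserved. Subtracting the baseline-corrected, CFTR-blocked trace also works approximately, but only when that trace returns to baseline. In some preparations S0859 lowers current without CFTR, so you would be subtracting genuine inhibition.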